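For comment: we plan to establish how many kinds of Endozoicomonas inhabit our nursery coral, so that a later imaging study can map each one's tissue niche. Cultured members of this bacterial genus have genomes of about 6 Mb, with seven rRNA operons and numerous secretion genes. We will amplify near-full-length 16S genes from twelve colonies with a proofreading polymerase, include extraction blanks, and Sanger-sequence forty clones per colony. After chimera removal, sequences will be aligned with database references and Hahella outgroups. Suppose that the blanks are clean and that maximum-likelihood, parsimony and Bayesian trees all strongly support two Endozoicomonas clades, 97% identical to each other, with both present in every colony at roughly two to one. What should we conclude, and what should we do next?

Two well-supported clades make it tempting to say two kinds of bacteria, so let's see what else could produce those trees. Reagent contamination is unlikely with clean blanks. Polymerase errors would scatter small changes across clones, whereas 3% is about 45 differences, recurring in twelve colonies. Chimeras have been removed and would need distinct parents anyway. Agreement among three tree methods persuades me that the two sequence types are real, but all three analyse the same genes, and none knows which cell a gene came from.

That matters because cultured relatives carry seven rRNA operons, and copies within a genome need not be identical. One bacterium with five copies of one type and two of the other would give 71% and 29%, which forty clones cannot distinguish from two to one. It would also put both types in every colony at the same ratio, as we see. Three percent is a large divergence within a genome, but it is possible, and our organism's actual copy number is unknown.

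Could two organisms hold that ratio? They could, particularly if nursery colonies share a parent or the host regulates them. Still, separate populations usually fluctuate, while operons on one chromosome cannot. I lean towards one organism, without much certainty. More clones would sharpen the ratio but would not establish linkage.

Going straight to imaging would be risky. Probes for the two types might light up the same aggregates, and we could report two symbionts sharing a niche when we had labelled one bacterium twice. Resolving single cells in dense aggregates would be difficult.

I would therefore conclude only that there are two 16S types, with the number of organisms unresolved. Next I would do long-read sequencing of bacteria enriched from the tissue, requiring reads that span each operon into unique flanking DNA, since assemblers can collapse these repeats. Both types on one chromosome would mean one kind to map. Each type confined to its own genome, with distinct single-copy genes, would justify designing probes for two.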